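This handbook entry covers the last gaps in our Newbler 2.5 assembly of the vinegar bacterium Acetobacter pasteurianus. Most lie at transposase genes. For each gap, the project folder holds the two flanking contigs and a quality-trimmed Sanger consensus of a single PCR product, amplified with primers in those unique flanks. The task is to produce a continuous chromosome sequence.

1. Merge each Sanger consensus with its flanks by ordinary end-to-end overlap, counting shared bases once. Mismatching tips need special allowance when a bridging contig pools several repeat copies and ends in one copy's neighbouring DNA. Each bridge here comes from a single locus, so its ends should agree.

2. If an end disagrees, check the traces, primers and flanking contig before joining, because the disagreement suggests an error.

3. Remap the read pairs, since correct spacing and continuous coverage support the join.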